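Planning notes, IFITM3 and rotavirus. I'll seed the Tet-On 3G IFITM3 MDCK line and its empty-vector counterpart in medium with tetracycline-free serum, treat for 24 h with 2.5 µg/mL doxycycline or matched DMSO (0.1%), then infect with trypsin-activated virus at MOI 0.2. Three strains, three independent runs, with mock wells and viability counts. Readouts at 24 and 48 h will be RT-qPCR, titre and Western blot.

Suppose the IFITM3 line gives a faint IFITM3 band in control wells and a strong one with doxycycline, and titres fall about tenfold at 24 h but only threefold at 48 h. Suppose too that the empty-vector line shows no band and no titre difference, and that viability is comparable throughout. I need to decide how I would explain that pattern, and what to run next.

The faint band without doxycycline most likely reflects slight promoter leak, since the empty-vector line has none. My comparison is therefore low versus high IFITM3. Any restriction from the leak would lower control titres and make me underestimate the effect, so it cannot explain the tenfold drop. Unchanged empty-vector titres argue against an effect of doxycycline itself, and comparable viability argues against cell loss.

I would conclude that inducing IFITM3 restricts rotavirus production in these cells, by about 90% at 24 h and 67% at 48 h. The narrowing gap fits delayed growth. At MOI 0.2, roughly 18% of cells are initially infected, so with trypsin present to support spread, controls can approach a plateau while induced cultures catch up. Two time points cannot establish that explanation or identify the restricted step.

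Next I'll run a growth curve at 6, 12, 24, 36 and 48 h, maintaining doxycycline and blotting for IFITM3 alongside. Controls levelling off first while IFITM3 stays high would support catch-up. I'll also synchronise infection and count VP6-positive cells at 6 to 8 h, analysing each strain separately. Fewer positive cells would indicate an early block, consistent with IFITM3 acting in endosomes, whereas equal numbers with lower yield would point to a later step. If the block is early, I'll test whether transfected double-layered particles, which bypass normal entry, escape it.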